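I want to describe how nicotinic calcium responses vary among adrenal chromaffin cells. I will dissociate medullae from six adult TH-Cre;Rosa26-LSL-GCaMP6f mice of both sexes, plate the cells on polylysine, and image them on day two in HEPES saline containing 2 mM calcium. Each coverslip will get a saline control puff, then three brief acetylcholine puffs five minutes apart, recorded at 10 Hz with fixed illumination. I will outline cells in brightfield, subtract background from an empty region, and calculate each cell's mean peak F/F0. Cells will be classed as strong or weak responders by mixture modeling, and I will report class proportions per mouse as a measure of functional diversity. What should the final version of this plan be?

My classes will only mean something if differences in peak F/F0 reflect differences in nicotinic calcium entry. Desensitization seems a small threat with brief puffs five minutes apart, and the three repeats will reveal any rundown. The saline puff covers mechanical responses, 10 Hz should resolve the peaks, and reporting by mouse avoids treating cells as independent animals.

The measurement itself worries me more. Brightfield outlines may include cortical cells, other contaminants and chromaffin cells that escaped recombination, all of which could form a spurious weak class. Even in expressing cells, resting GCaMP6f is dim, so F0 may contain considerable cellular autofluorescence that an empty region cannot remove. A cell with less indicator or higher resting calcium could then look weak despite a normal response. Because these properties persist across puffs and preparations, the artifact could be highly reproducible. I do not know its size, but a saturating signal from each cell would both identify expressers and provide a firmer scale.

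Acetylcholine also activates muscarinic receptors, which can depolarize mouse chromaffin cells and release stored calcium. Brief puffs probably favor the nicotinic component, but uneven muscarinic contributions could still create variation that I would misattribute. Finally, a mixture model can split a single skewed distribution, so two fitted components would not by themselves establish two kinds of cell.

I will keep the preparation and puff schedule, with 1 µM atropine in the bath and puff solutions throughout. I will end each recording with ionomycin in high calcium to obtain Fmax, at fixed settings that leave the camera unsaturated, exclude cells with no clear rise, and analyze (Fpeak − F0)/(Fmax − F0). Strong and weak proportions will go into the report for each mouse if the groups remain distinct on that scale; otherwise, I will describe the diversity as a continuum.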